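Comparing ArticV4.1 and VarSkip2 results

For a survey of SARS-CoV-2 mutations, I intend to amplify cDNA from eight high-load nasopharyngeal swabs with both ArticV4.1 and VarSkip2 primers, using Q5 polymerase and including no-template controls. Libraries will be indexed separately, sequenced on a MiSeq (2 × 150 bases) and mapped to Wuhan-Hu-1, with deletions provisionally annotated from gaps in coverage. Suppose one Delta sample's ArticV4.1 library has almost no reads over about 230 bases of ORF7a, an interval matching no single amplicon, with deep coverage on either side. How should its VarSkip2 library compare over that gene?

Reading deletions from coverage was first worked out on randomly sheared DNA, where depth follows the amount of template. Amplicon libraries only behave that way if every primer pair works, so it is fair to ask whether your missing sequence is still in the virus. A primer mismatch or scarce RNA could remove an amplicon, but the resulting hole would have edges set by the primer scheme, usually the stretch that neighbouring amplicons do not cover. Your gap fits no single amplicon, and a high-load sample with deep flanking coverage gives little reason to suspect poor template.

Mapping failure is also unlikely. Delta differs from Wuhan-Hu-1 at only a few positions in ORF7a, far too few to stop reads aligning across 230 bases. A real deletion explains the pattern more easily, particularly as ORF7a is an accessory gene that tolerates sizeable losses. The aligner may soft-clip reads crossing the junction, so the variant caller could miss the event even when the coverage shows it clearly.

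The remaining consideration is whether such a deletion removes a VarSkip2 primer site. That would lose the affected amplicon and widen the gap, so compare the interval with the primer coordinates. It would change the apparent boundaries, but it would not restore reads within the interval.

You should therefore expect the VarSkip2 library to lack the same roughly 230 bases, with matching edges and good coverage on either side provided its primer sites survive. Agreement between independent primer schemes would strongly support a real ORF7a deletion in this virus. Use the split or soft-clipped reads in both libraries to fix the breakpoints and establish whether the reading frame is preserved.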